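# In seed-soak gene silencing, a dense Agrobacterium suspension silences fewer seedlings

For virus-induced gene silencing in cucurbits, people usually inject cotyledons with Agrobacterium at an OD600 of about 0.8–1.0 and expect that density to suit seeds too. In a one-day soak of germinated bottle gourd seeds, however, silencing peaks at a much lower density. Expect about nine in ten seedlings to bleach with a phytoene desaturase (PDS) marker at OD600 0.4, and only about a quarter at 1.0. The advantage of 0.4 over 0.6 is less certain. One guess is that excess bacteria stress the seedlings or trigger defences, although they could instead deplete oxygen around the seeds.

Use OD600 0.4 rather than 1.0. This holds for bottle gourd soaked for 24 hours in strain GV3101 carrying a cucumber green mottle mosaic virus vector. The best density for other species, vectors or soak times isn't established.

In melon, soak seeds instead of injecting cotyledons. Soaking silences about twice as many plants, and bleaching appears earlier, about two weeks after sowing. Knockdown is stronger but still partial, at roughly two thirds. Injection at the usual density remains reasonable when you must treat plants that are already growing.

Suspend the bacteria in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone. Put germinated seeds with 1–4 cm radicles in a 9 cm dish and add about 40 ml, leaving the radicles partly exposed. Keep them dark at 20–23°C for 24 hours, then blot and sow. Skip vacuum infiltration, since it fails to give silencing in melon seeds, although that evidence is anecdotal.

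Soaking at 0.4 also produces silencing in watermelon and pumpkin, but that evidence is unquantified, and you shouldn't count on efficient silencing in pumpkin. Peel watermelon seeds by default, since anecdotal evidence suggests that they need it for effective silencing. You can tell that peeling is helping if peeled PDS controls bleach more often than unpeeled ones soaked alongside them.

Before committing to a new species, vector or soak time, soak about 30 seeds each at OD600 0.2, 0.4 and 1.0 with the PDS vector, and include an empty-vector control. Three weeks after sowing, count survivors and bleached plants per seed treated. If all densities do poorly, check the inoculum and try peeling. If all do well, stay at 0.4. Otherwise, use the density that gives the most bleached plants per seed.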